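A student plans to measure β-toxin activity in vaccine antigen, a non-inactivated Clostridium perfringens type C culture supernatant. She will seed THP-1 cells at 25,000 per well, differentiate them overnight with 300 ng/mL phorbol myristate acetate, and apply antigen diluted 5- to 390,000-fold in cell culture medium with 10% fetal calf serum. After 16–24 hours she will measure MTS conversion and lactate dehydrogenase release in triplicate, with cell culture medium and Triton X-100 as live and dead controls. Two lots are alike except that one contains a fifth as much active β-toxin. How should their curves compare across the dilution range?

Let's start with what the cells see. β-toxin forms pores in susceptible THP-1 cells, so more toxin means less MTS conversion and more lactate dehydrogenase release. If one lot has a fifth as much, we get the same dose from it at 1/1,000 as from the stronger lot at 1/5,000.

We should ask whether carried-over bacterial medium could kill cells itself, since the live control lacks it. At the first dilution, supernatant makes up 20% of the mixture, which might cause some stress. But we are down to 4% at 1/25 and 0.8% at 1/125, in buffered medium with 10% serum. To spoil the comparison, broth would have to remain toxic where the toxin curves pass through their midpoints, probably at dilutions of hundreds or more for vaccine antigen. That is unlikely, and any effect in the first wells is shared by both lots and falls where toxin should already kill most cells.

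So we expect two similarly shaped sigmoid curves against log dilution, separated by fivefold, or about 0.7 log units. At the concentrated end, both should sit near maximal killing, with low MTS and high enzyme release, provided both lots reach saturation. The weaker lot then loses its effect one fivefold step earlier, showing higher MTS and lower release through the transition. At the most dilute end, both should approach the live control. We read relative activity from the half-maximal dilution factors, with the weaker lot's about a fifth of the stronger lot's in either readout.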